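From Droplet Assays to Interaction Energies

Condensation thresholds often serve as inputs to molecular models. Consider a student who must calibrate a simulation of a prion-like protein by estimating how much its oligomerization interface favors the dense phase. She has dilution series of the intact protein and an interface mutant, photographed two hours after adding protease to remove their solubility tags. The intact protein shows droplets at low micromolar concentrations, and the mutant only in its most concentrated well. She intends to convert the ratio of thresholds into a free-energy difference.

An energy calculated from these photographs may overstate the interface's contribution, and the simulation would inherit the error. Weakly interacting prion-like proteins can remain clear for 10–12 hours after cleavage is complete, probably because droplets nucleate slowly. The mutant's threshold may therefore lie well within the range that looked clear. Those wells cannot even supply a lower bound.

The inputs should be obtained as follows.

1. Concentrate the mutant with its tag attached, and extend its series to 300 µM or more where possible.
2. Add protease, seal the chambers immediately to prevent evaporation, and maintain one temperature. Verify cleavage separately. Existing samples can be reimaged if they have been kept this way.
3. Score both proteins at the same elapsed time, allowing at least 12 hours and letting the slower protein set the schedule. This step matters most.
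4. Image again at about 24 hours, and continue if droplets are appearing at lower concentrations. Count only round droplets, excluding fibrils and aggregates. The 12-hour guideline has limited support, and many proteins settle within minutes, so the time course decides what is sufficient.
5. Bracket each threshold between the highest clear and lowest droplet-containing concentrations, recording time, temperature and buffer.
6. Test for equilibrium by spinning down samples at several total concentrations above the threshold. The supernatant concentration should be the same in each and stable over time. Until this is shown, the thresholds are only apparent.

With equilibrium values in hand, the difference in transfer free energy is approximately ΔΔG = RT ln(c_mutant/c_intact), where R is the gas constant, T is the absolute temperature, and each c is a saturation concentration. This approximation assumes nearly ideal dilute phases and similar dense phases. A mutant threshold overestimated threefold adds about 1.1 RT of spurious stabilization.

If only the two-hour photographs are available, the student should report what was visible at that time, list the mutant's threshold as undetermined, and defer the calibration.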